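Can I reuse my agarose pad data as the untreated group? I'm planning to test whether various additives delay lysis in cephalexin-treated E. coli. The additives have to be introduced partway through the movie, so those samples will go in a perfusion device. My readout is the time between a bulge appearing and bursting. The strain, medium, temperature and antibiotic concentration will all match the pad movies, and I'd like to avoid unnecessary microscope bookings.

No, the untreated group has to go through the device too. For MG1655 in LB with 50 μg/mL cephalexin at 37°C, bulges last about three minutes on pads and longer on average under perfusion, without any additive. An inert additive could therefore look protective against your pad data. If your strain or medium differs, the effect isn't established there, but assume a shift is possible and use the same design.

Run a flow-only control from your first session. Match the device, the flow rate, the cephalexin and the mid-movie medium switch, omitting just the additive. Then take each additive's mean bulge lifetime and subtract the control's. Only that remainder belongs to the additive.

The likely cause of the longer lifetimes is that flow detaches some bulges, which can sit intact without growing. It is worth trying to score detachment as a separate outcome. Mark when a bulge leaves its cell, and list the detached fraction next to the lifetimes for every condition.

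Save the pad data for treatments run on pads, and make the extra booking.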